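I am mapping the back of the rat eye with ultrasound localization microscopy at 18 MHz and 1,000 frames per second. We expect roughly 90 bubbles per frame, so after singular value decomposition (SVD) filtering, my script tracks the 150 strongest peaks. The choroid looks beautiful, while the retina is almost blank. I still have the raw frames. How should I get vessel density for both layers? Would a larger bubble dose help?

Hold the dose for now. Clutter and noise also compete for your 150 places, so dim retinal bubbles can be discarded even though you expect only 90 bubbles overall. That explanation rests on limited evidence, but you can test it on your recording.

Rerun with the peak limit removed and everything else identical. If connected retinal vessels stand out against the vitreous, processing had erased them. Do not take density from this image, because it also admits false localizations.

For measurement, clean the frames first. Register them by phase correlation and apply SVD to blocks of about 800, cutting at the singular value curve's first inflection. If tissue persists, add a 50 Hz high-pass filter, lowering it if you need axial speeds under about 2 mm/s. Subtract the standard deviation of vitreous intensity throughout, then split the flow directions by temporal frequency sign. Localize each subset uncapped, starting with a 3 × 3 pixel Gaussian, link by optimal assignment, and retain tracks spanning at least 10 consecutive frames. Measure once the layers are distinct and the vitreous is nearly empty.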